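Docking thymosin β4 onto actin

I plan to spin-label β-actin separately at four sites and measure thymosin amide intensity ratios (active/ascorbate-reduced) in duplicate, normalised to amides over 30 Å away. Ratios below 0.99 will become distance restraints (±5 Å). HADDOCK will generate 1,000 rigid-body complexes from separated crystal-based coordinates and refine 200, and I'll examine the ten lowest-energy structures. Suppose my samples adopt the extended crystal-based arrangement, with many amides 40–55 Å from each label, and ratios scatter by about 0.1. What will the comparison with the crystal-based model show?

The first thing to compare is your cutoff with your noise. Assuming a correlation time of roughly 30 ns and typical amide linewidths, a nitroxide adds about 0.4 s⁻¹ of relaxation at 40 Å and 0.05 s⁻¹ at 55 Å. The true ratios are then about 0.99 to 1.00, so scatter of 0.1 is at least ten times the signal. Nearly half of these distant amides will fall below 0.99 by chance. Averaging duplicates barely changes that fraction, and normalisation merely centres the noise on one.

Those chance values then become distances. A ratio of 0.95 converts to roughly 32 Å, 0.9 to 28 Å and 0.8 to 25 Å. Amides that really lie 40–55 Å away will typically be restrained 10–25 Å too close, well beyond your ±5 Å allowance. The errors cannot cancel, because you discard the high ratios and every false restraint pulls towards a label.

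Could the real restraints win? If half of about 40 amides are distant from each of four labels, you will have roughly 35–40 false restraints, probably comparable to the number of informative ones. The correct structure would violate them heavily, so scoring will favour compromises. Rigid docking will shift or rotate thymosin, and refinement may bend it. The ten best structures could even agree closely, since they share the same bias.

The comparison will most likely show thymosin displaced or distorted towards the labels, with substantial restraint violations, suggesting a difference from the crystal-based arrangement that your samples do not have. Use two-sided distances only for ratios clearly below the noise, around 0.8 or less, and preferably supported by neighbouring residues. Treat higher ratios as lower bounds of roughly 20–23 Å, and vanished peaks as upper bounds. Also back-calculate ratios from the crystal-based model and compare them directly with your measurements, which should agree within the scatter.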